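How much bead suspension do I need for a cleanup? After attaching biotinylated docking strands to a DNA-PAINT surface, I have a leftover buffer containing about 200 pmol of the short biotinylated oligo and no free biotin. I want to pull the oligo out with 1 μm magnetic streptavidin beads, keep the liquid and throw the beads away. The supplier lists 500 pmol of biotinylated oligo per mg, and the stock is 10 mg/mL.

The first thing most people would do is divide the amount of oligo by the listed capacity, and that is correct here.

Capacity misleads when you need the number of sites that imagers can reach. Beads saturated with linker and then hybridized with docking strands can show about a thousandfold fewer such sites, based on limited evidence from one product. That question calls for counting binding events on whole beads.

You are discarding the beads, so no imager ever has to reach the captured strands. You only need biotin to bind streptavidin, which is what the listed capacity describes.

Dividing 200 pmol by 500 pmol/mg gives 0.4 mg, or 40 μL of stock. Use two to three times that for thorough removal, so about 100 μL. Wash the beads in a compatible binding buffer, check that your sample has the salt concentration the supplier recommends, and mix for 15 to 30 minutes. Collect the beads on a magnet and transfer the liquid to a fresh tube. If removal matters greatly, repeat with fresh beads.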